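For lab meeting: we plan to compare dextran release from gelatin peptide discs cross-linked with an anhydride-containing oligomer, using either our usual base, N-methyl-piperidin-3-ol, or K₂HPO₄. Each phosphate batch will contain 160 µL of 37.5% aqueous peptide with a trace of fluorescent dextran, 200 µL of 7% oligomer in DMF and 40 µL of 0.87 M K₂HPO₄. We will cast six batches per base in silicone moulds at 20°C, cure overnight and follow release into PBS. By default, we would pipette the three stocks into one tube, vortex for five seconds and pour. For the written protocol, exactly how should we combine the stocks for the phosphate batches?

Let's start with what ends up in the tube. We have 400 µL containing 15% peptide, 3.5% oligomer and 87 mM phosphate, in about half DMF by volume. The base keeps peptide amines deprotonated so that they can attack the anhydrides, and it takes up the acid that the reaction produces. It therefore needs to be evenly distributed before the network sets.

Our usual base is an organic amine that is comfortable in both solvents, whereas K₂HPO₄ is very soluble in water and practically insoluble in DMF. If our 40 µL of concentrated phosphate meets the oligomer stock first, it finds itself in about 83% DMF, where we should expect it to precipitate. Five seconds of vortexing in a viscous, reacting mixture may not redissolve it. We could then get uneven cross-linking and salt grains that leave pores in PBS, and mistake the altered dextran release for an effect of base chemistry.

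We could add phosphate last, but peptide and oligomer would already be reacting, and the concentrated salt would still enter about 56% DMF. If we put it into the peptide first, we dilute it to 174 mM in water before it sees any solvent. Brief exposure to this mild base at 20°C should not harm the peptide or dextran, and the anhydride stays away from water until its amine partners are present. Adding the oligomer to that premix also brings the bulk DMF content up to 50% from below. That does not guarantee solubility in the final mixture, but it removes the main avoidable risk.

So we write: “Add 40 µL of K₂HPO₄ stock to 160 µL of peptide–dextran solution and mix until homogeneous. Add 200 µL of oligomer in DMF last, in one stroke, vortex immediately for five seconds and pour. Never combine the phosphate and oligomer stocks directly.” We use the same order for the amine batches.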